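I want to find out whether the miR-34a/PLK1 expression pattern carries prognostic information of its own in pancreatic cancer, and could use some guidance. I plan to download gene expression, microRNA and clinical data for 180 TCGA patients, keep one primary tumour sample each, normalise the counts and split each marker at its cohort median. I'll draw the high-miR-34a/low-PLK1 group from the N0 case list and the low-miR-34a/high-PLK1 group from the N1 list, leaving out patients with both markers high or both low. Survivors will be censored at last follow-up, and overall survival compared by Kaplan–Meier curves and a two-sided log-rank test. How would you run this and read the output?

Change the group selection before running this, because as planned it cannot show whether the pattern has prognostic value of its own. Take both expression groups from the whole cohort, regardless of nodal status, and then adjust for nodal status in the analysis.

The reason is that every high-miR-34a/low-PLK1 patient in your design is node-negative, and every low-miR-34a/high-PLK1 patient is node-positive. Nodal spread itself predicts shorter survival in resected pancreatic cancer, so it pushes in exactly the direction you expect from the markers. Your curves could separate, with a significant log-rank result, even if the markers were irrelevant. An imbalance in age or sex could be adjusted for afterwards, but here expression group and nodal status are the same variable, and no model can separate them.

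Keep your sample filtering, normalisation, median splits and censoring, restricting the cohort to confirmed ductal adenocarcinomas. Assign groups by expression alone, and cross-tabulate them against N stage to check that both patterns occur in both categories. Draw Kaplan–Meier curves overall and within N0 and N1, and use a log-rank test stratified by nodal status. Then fit a Cox model with expression group, nodal status and age, adding grade or T stage if there are enough deaths, and check proportional hazards. Dropping the both-high and both-low patients will leave roughly half the cohort, so a supporting model using both markers as continuous variables in all patients is worthwhile.

Read the adjusted hazard ratio and its confidence interval. If the low-miR-34a/high-PLK1 group still does clearly worse, that supports prognostic information beyond the variables included. If the ratio falls towards one after adjustment, the pattern was largely tracking those variables. A wide interval spanning one means this cohort is too small to decide.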